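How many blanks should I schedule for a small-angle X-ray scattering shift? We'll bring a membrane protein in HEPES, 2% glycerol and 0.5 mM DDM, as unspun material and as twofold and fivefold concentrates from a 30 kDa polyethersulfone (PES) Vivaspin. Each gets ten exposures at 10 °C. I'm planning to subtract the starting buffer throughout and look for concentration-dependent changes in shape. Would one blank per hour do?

Best answer. Frequency matters less than the fact that one reference is serving samples with different filtration histories. A filter can enrich buffer components by amounts that its rating won't tell you, leaving the reference unrepresentative. Your fivefold sample should hold roughly 1.6 mM free DDM. Micelles scatter, so the unsubtracted excess would grow along the series and could pass for a change in shape.

Nor can you assume that 70 kDa micelles are fully retained and make a 2.5 mM blank. Mass against cutoff doesn't predict retention, which varies with device and starting concentration for unknown reasons. Dilute DDM is partly held by 30 kDa PES and 50 kDa regenerated cellulose, yet freely passes 50 kDa PES.

Schedule three different blanks, each beside its sample. Before travelling, spin buffer twofold and fivefold in your device, and assay feed, retentate and filtrate. Assay the protein samples too, allowing for bound detergent, as protein may increase retention. Then make each blank to its sample's free DDM concentration.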